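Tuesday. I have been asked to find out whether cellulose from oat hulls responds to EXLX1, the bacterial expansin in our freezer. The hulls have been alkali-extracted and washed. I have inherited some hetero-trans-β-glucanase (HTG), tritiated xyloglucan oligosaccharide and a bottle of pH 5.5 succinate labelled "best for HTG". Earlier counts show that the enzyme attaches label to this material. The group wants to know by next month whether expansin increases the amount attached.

What I need is the widest proportional gap between tubes with and without expansin, and that bottle was chosen for something else. At pH 5.5 the boost is too slight to detect reliably, so I could wrongly write off oat cellulose. It should be largest at 4.5 and middling at 6 and 6.8. Expansin's broad pH tolerance is no reassurance, because the dip occurs despite it.

I will start at 4.5 but cover all four values, since the evidence is slim and I cannot assume hulls behave like paper. Each gets triplicates with expansin, triplicates with buffer, and inactive-HTG blanks. The saline's phosphate will move the pH, so I must adjust mock mixtures first. Then I divide blank-corrected expansin counts by blank-corrected buffer counts and keep the pH where that ratio is highest, repeatable and based on counts comfortably above background.

Could any protein do the same, just by stopping HTG from being trapped on the hulls? Possibly, so 0.33 mg/ml bovine serum albumin goes in everywhere. A real expansin effect should survive when I add much more.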